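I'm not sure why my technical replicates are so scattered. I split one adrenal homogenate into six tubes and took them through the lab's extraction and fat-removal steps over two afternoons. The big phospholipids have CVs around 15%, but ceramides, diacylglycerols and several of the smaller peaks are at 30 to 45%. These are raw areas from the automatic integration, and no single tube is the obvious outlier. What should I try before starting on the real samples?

My best bet is variable loss during fat removal. Ceramides and diacylglycerols partly follow the fat, so small handling differences affect them much more than phospholipids, and raw areas correct for none of it. If yours is a hexane/methanol partition, a little extra water pushes ceramides into the hexane, so incompletely dried extracts or separately mixed solvent batches could cause scatter. Check the existing data first, though, because that costs nothing.

1. Inspect the integration of the worst peaks in all six runs. Fix wandering baselines, split peaks and wrongly picked isomers, aiming for at least 10 to 12 points across each peak. Then plot areas by afternoon and injection order, looking for a step or drift. If ceramides and diacylglycerols rise and fall together relative to PC, that supports variable loss.

2. Pool some of the extracts and inject the pool six times. CVs below about 10% point to preparation. If the small peaks still scatter, inject more or increase dwell time, and check for carryover.

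3. Extract another six aliquots in one session, splitting each extract so that only half goes through fat removal. Dilute both halves equally and use a strong isopropanol column wash, since adrenal is rich in cholesteryl esters. If the untreated halves are tight, you've found the cause.

4. If so, omit fat removal if sensitivity allows. To keep a partition, dry the extracts fully and use two volumes of hexane to one of methanol containing 2% water, from one accurately measured batch. Check both layers, since diacylglycerols still split between them and adrenal fat may carry over. Otherwise, use silica SPE, loading in hexane, washing with hexane/ethyl acetate (95:5), and eluting with chloroform/methanol (2:1) followed by methanol. Check the wash for diacylglycerols, which come off early.

5. If both halves scatter, look at aliquoting and redissolving. Fat floats, so mix the homogenate before every draw, and keep it cold and add solvent promptly, because lipases change diacylglycerol levels. Redissolve in isopropanol/methanol (1:1) with five minutes of sonication.

Whatever you find, add a labeled internal standard for each class before extraction and work with area ratios, since a PC standard won't track ceramide losses. I'd start the real samples once those ratios give CVs below 15 to 20%, randomizing groups across days and injecting a pooled QC every eight to ten runs.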